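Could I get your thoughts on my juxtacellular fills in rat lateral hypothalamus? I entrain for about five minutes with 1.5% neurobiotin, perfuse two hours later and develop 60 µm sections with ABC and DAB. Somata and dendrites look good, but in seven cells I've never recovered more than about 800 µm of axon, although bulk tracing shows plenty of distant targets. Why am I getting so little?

My best bet is that too little tracer is reaching the distal axon. Five minutes of loading and two hours of survival will fill dendrites, but are marginal for long, thin axons. I'd entrain for 10 to 20 minutes if the cell tolerates it, use 2 to 3% neurobiotin and wait six to eight hours. Much longer can backfire because neurobiotin is degraded.

Next comes weak detection. Use 0.3 to 0.5% Triton, incubate in ABC overnight at 4°C and develop with nickel DAB, adding biotinylated tyramide amplification if fibers remain faint. You may also be losing the axon between sections, so keep every one in order and match cut ends using blood vessels.

To tell these apart, look at your seven endings under oil. Gradual fading suggests loading or survival time, while staining confined to the section faces means poor penetration. A dark axon stopping at a cut surface suggests a missed continuation, so search both neighboring sections. A swollen, fragmented ending points to injury and calls for gentler current.

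Try the longer fill and stronger development together in two or three rats. Even good neurobiotin fills can miss distant terminals, so if you need complete arbors, fall back on single-cell electroporation of a GFP plasmid or sparse AAV labeling, allowing three to four weeks for the virus.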